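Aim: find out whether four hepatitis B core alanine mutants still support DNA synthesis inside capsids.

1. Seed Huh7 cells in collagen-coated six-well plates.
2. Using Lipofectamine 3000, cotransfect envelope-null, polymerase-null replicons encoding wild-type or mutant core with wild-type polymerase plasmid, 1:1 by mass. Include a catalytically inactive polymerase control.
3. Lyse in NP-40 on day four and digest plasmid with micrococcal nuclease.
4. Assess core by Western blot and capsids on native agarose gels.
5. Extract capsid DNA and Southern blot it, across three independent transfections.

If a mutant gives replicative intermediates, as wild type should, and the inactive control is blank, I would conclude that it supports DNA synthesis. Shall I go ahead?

Your conclusion rests on a positive signal, so what matters most is whether anything other than synthesis inside mutant capsids could produce it.

Residual plasmid is the obvious candidate, since transfection complexes can partly shield DNA from micrococcal nuclease. However, the inactive polymerase control receives the same plasmid load and processing, and the Southern blot distinguishes the characteristic replicative intermediates from input DNA by mobility. A blank control alongside the expected pattern makes carryover very unlikely.

Rescue by wild-type core would also mislead, but the replicon encodes only the mutant, and a plasmid expressing just the polymerase reading frame cannot supply intact core. The core and polymerase genes do overlap, so an alanine substitution could alter both proteins. Supplying wild-type polymerase separately to a polymerase-null replicon removes that confound. Recombination between the plasmids should be far too rare to give a convincing Southern signal.

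Polymerase prefers to package the RNA from which it was translated, so supplying it in trans may lower the yield. It still works in this arrangement, and your wild-type core sample will show whether sensitivity is adequate. The envelope-null background also prevents differences in virion secretion from draining the intracellular pool unevenly.

The nuclease step assumes that capsids protect their contents, and mutant shells may do this less well than wild type. A fragile capsid could make DNA and then lose it during digestion, particularly the mature relaxed circular form. That would complicate interpreting a blank lane or claiming a maturation defect, but it cannot create replicative intermediates. Your stated inference claims neither of those things, nor wild-type efficiency.

Go ahead as planned. If a mutant gives replicative intermediates and the inactive control is blank, I would be confident that it supports DNA synthesis inside capsids.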